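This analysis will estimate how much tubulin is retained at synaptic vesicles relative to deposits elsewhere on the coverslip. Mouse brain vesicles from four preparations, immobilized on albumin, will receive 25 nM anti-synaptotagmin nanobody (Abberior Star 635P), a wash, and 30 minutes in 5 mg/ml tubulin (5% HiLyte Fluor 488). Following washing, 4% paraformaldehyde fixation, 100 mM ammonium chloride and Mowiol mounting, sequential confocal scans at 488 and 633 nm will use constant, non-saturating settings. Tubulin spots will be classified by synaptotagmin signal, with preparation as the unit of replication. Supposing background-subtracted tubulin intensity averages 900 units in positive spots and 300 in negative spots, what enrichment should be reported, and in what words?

We are comparing two classes of tubulin spot on the same coverslip, so labelling fraction, illumination and detector gain cancel in the ratio. Additive background would not cancel, but we have subtracted it.

Could bright tubulin spots create their own synaptotagmin signal and sort themselves into the positive class? They would need enough far-red emission to cross our threshold. HiLyte 488 is essentially unexcited at 633 nm, and the scans are sequential. Fixative autofluorescence is also weak in the far red, especially after ammonium chloride quenching, so it should fall well below the Star 635P signal.

What else differs between the classes? Larger deposits are more likely to touch a vesicle by chance, but producing a threefold difference that way would require large size differences, which nothing here suggests. Our reference spots are themselves tubulin deposits, so the ratio describes signal per detected spot and does not measure affinity or enrichment over bare coating.

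We should report 900/300, a threefold enrichment, calculating the ratio within each preparation and giving its uncertainty across the four. We can write: "After washing and fixation, background-subtracted tubulin fluorescence was on average threefold as high in synaptotagmin-positive tubulin spots as in synaptotagmin-negative deposits on the same coverslips."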